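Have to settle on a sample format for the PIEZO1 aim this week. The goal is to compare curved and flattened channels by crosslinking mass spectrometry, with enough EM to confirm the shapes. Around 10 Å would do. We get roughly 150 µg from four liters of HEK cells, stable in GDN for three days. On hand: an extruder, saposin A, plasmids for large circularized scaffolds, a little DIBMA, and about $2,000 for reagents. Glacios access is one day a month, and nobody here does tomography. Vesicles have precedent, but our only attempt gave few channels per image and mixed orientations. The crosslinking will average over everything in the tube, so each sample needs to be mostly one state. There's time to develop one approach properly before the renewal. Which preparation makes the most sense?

I'd develop small vesicles, using orientation to set the shape. Cap-inward PIEZO1 stays curved, while cap-outward channels are flattened by the opposing curvature. Saposin, DIBMA and circularized discs offer no established way to flatten it. DSPC discs assembled far below the lipid's melting point can flatten the much smaller MscL, possibly by trapping too few lipids and creating tension. That gives mixed expanded states and may not transfer to PIEZO1, so try it only with spare protein, checking by EM against DOPC in the same circularized scaffold.

The risk with vesicles is sorting enough material, so test that first.

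1. Reconstitute 20 to 30 µg of fresh protein using your existing lipid mix, trying protein to lipid ratios around 1:5 and 1:20 by weight. Remove GDN thoroughly with several Bio-Bead changes, extrude at 30 to 50 nm, and favor the smallest vesicles, where flattening is strongest.

2. Sort intact vesicles using a cleavable extracellular tag for cap-outward channels and a cytoplasmic tag for cap-inward ones. This also removes empties. Aim for one channel per vesicle, and validate any new tag functionally.

3. Crosslink before sorting with membrane-permeant DSS, so orientation doesn't masquerade as conformational change. Check that capture survives crosslinking.

4. Image those same fractions by single-particle EM, using carbon or graphene oxide supports to concentrate vesicles. Side-view classes should distinguish the shapes without tomography, even if 10 Å proves out of reach.

Spend the money on lipids, resin and grids. If two Glacios sessions don't show roughly 80% one shape with enough recovery for MS, fall back on crosslinking curved PIEZO1 in GDN and present flattening as the renewal's next step.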